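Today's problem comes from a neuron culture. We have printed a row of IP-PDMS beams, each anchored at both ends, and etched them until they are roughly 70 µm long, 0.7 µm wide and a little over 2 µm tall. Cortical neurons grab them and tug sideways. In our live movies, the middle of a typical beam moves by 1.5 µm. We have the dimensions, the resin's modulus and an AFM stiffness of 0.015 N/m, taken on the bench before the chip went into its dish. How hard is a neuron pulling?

You will want to multiply and announce 22 nN. But that stiffness belongs to a beam in air. Immersion alone can make beams like these about six times less stiff, while warming and two days in medium change little more. Our provisional answer is therefore nearer 4 nN, and a firm answer needs a calibration in liquid.

Could we calculate it instead? Even wet, such beams can be about eight times stiffer than 192EI/L³ predicts, and three times stiffer than finite elements without prestress. Perhaps shrinkage tensions them and liquid partly relaxes them, although that is untested. So don't substitute those models for the measurement, and don't multiply it by their large-deflection factor, which exaggerates stiffening when tension dominates.

Here is what you do. First, print beams near the substrate edge and mount the chip at 90°, so the AFM pushes across the thin width, as the neurons do. Second, choose a calibrated tipless cantilever with stiffness k_c within threefold of the expected wet value. Third, in liquid, take slow force curves on rigid substrate and at midspan. Divide the rigid slope by the beam slope to get S. Then k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt.

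Fourth, repeat in warm medium for as long as your experiment lasts. Push out to the full 1.5 µm, because linearity beyond about 2 nN is an assumption until you check it. If the curve bends, read forces from the curve.

Fifth, measure deflection δ live, since fixing and drying distort beams. Use F = kδ at midspan, allowing for greater stiffness near the anchors. Keep only beams that carry one cell and recoil when it leaves.

Expect roughly 5 to 10 nN, and recheck the calibration if you average tens. And remember that six is specific to one material, shape and etch. For another design, measure it again.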